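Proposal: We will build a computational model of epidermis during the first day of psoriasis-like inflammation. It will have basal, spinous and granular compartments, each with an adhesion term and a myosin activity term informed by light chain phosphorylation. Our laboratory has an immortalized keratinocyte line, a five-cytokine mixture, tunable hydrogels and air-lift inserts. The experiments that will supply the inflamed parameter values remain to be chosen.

Review: Whichever experiment is chosen, its numbers will be assigned to cells in several positions and states. Parameters travel poorly when the cells measured are held in place differently from the cells simulated. Matching a bulk material property does not remove that difference, and even the sign may be wrong.

The hydrogels will be tempting, but cells on them pull through stress fibers on matrix adhesions, which inflammation enlarges. Your upper compartments represent differentiating cells joined by junctions, and inflammation impairs both differentiation and junctions. These are plausible, unproven reasons for a known discrepancy: at 24 hours the cytokines raise myosin phosphorylation in monolayers across 0.5–50 kPa, but reduce it in stratified epidermis. Gel data would have you turn myosin up where staining says to turn it down.

Please obtain the values from air-lifted tissue. Map phospho-Ser19 myosin light chain, typically strongest basally, and the Thr18/Ser19 form, which outlines spinous and granular cells. Then calculate background-subtracted treated/control ratios for each compartment from independent cultures. There is no established fold change to borrow, and the reversal rests mainly on one line. Inform the adhesion term separately with E-cadherin and β-catenin staining, and do not infer greater myosin activity from junction damage or nuclear YAP, which occur in both formats. Finally, enter the ratios as measures of phosphorylation, with their conversion to force stated as an assumption.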